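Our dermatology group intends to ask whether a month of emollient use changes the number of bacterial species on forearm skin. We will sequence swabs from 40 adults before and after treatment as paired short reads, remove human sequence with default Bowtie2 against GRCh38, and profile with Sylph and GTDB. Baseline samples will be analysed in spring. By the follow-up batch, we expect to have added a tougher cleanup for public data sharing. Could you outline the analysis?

Give both visits the same host filtering. If you add a step between batches, any species it removes will look like an effect of the emollient.

The risk is established in nasal short reads. After default GRCh38 cleaning, a further Bowtie2 pass with `--very-sensitive-local` and unpaired mates costs about two-thirds of the species Sylph detects per sample. Overall composition scarcely changes, and the filter spares nearly all viral reads in simulations, so it can easily seem harmless. Neither the drop nor its size is established for skin. Start with the following procedure, which includes a check on your own material.

First, save the default-cleaned reads from both visits.

Second, build the sharing version with those strict settings against T2T-CHM13. Keep a pair only when neither mate aligns. Expect the run to take over twice as long as default filtering, and don't promise participants that it makes them anonymous.

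Third, before examining diversity, put 5 to 10 baseline swabs through that filter. Profile each swab's two versions with the same Sylph parameters and database, and compare the number of species. This tells you the effect on forearm samples. A low Bray-Curtis value between versions would not answer that question.

Fourth, if species go missing, try aligning the filtered-out reads to T2T-CHM13 and to a few of those species' genomes. Even in the nose, it is unresolved whether the losses are true bacteria or mistaken calls from human DNA. Give preference to the default-cleaned data only if the reads match the bacteria better and lie throughout their genomes.

Fifth, fix the choice before testing the treatment effect, and rerun the spring analysis if it used the other version.

Calculate each participant's change from identically filtered visits, name the settings and reference with the results, and share the strict T2T-CHM13 files.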